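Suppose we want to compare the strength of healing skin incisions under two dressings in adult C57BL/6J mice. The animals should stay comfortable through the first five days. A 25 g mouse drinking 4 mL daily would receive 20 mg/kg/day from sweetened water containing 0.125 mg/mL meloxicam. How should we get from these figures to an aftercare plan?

Plasma concentration reflects recent drinking when a drug clears quickly, whereas bottle weight totals the whole day.

Injected meloxicam has a half-life near 2.3 hours, so the fraction remaining after t hours is about 0.5^(t/2.3). After twelve hours, that is roughly 3%. Evening levels should therefore depend on daytime drinking, which supplies somewhat under half the dose. This probably explains why concentrations do fall below the estimated therapeutic range late in the light phase. Whether wounds hurt more then remains an open question.

Raising the dose is no answer, since five days at this one already inflames the gut of healthy mice and makes some, largely females, severely ill. Injecting 5 mg/kg once buys up to six hours of target levels, and repeated injections have not been shown to bridge days safely.

It follows that we need a steadier drug, tested at its likely high and low points. Try carprofen, sampling a few mice per sex at the ends of darkness and light after day one. Weigh daily, and change course for low evening levels or marked losses. Comfort and safety cannot be derived from concentrations, so adopt carprofen only after wound pain scores and gut histology also prove acceptable.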